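A biophysicist whose trapped bead keeps pulling one way along a microtubule naturally assumes that it carries one kind of motor. Yet after tumbling it may pull the other way, probably because different motors now reach the track.

Likewise, a weakly expressed gene's link to cancer survival can shift when the same patients' sequencing data are processed differently, possibly because so few reads are being assigned. Both results look secure while one influential circumstance stays fixed.

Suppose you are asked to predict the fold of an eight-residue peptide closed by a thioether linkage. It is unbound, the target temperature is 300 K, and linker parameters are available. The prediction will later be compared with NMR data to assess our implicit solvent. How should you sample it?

A lone protocol would fix both the barriers confining the ring, like the bead's orientation, and the method, like the gene's processing. In head-to-tail peptides, Amber14SB replica-exchange repeats can all remain stuck behind coupled ψ flips, even at 455 K, so their common error need not be the solvent's. Thioether rings are untested, so check for the same behaviour.

1. Run Amber14SB and Amber96, each with replica exchange and simulated tempering.
2. Check that the ψ angles distinguishing clusters cross in both directions.
3. If they don't, raise only the temperature ceiling. A cluster that dwindles at 300 K was probably trapped.
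4. Pool equal numbers of 300 K frames per protocol and take the largest cluster, since native folds tend to recur and traps to differ.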